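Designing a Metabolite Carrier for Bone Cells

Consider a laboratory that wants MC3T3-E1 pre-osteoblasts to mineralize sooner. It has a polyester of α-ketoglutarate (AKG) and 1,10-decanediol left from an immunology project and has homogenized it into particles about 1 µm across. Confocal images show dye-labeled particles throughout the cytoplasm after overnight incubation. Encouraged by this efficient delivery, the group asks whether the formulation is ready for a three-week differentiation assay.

Particles in the cytoplasm deliver their diol there too, mole for mole with AKG. Decanediol particles tend to suppress differentiation and heighten macrophage inflammation, probably in part through diol toxicity, whereas 1,8-octanediol particles promote differentiation with little macrophage effect. Tolerability therefore outranks slow hydrolysis. Remake the polymer from AKG and octanediol (1:1, 120 °C, vacuum, 36 hours), and sonicate the emulsion, because smaller particles work better. Since the ranking may vary with cell type, confirm that alkaline phosphatase and mineralization exceed untreated, diol-only and size-matched PLGA controls.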